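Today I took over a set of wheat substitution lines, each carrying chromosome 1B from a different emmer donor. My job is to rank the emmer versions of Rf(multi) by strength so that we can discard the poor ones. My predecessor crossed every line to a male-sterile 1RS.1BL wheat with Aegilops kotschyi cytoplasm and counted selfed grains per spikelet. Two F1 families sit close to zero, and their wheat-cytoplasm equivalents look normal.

I should backcross the bottom two families before ranking or discarding anything. An F1 can be almost sterile while carrying a perfectly serviceable Rf(multi), so sorting the present counts could cost us useful chromosomes. The normal equivalents show that the problem depends on cytoplasm, but leave open whether emmer 1BS is responsible.

The F1s will be my females and the 1RS.1BL maintainer my male. That preserves the kotschyi cytoplasm and makes emmer the only source of intact 1BS. I need to sow about twice as many seeds as I want plants, then pick the 1B + 1RS.1BL individuals by banding. I will count grains per spikelet under bags, with the sterile tester, wheat-cytoplasm plants and an established single-dose restorer for comparison.

My benchmark is about 2, since one copy ordinarily gives two thirds of full set. Reaching it would clear the allele, because its dose has stayed the same. Continued failure would call for further backcross generations and a second tester. Support for such recovery is narrow, so I cannot assume it for these emmer chromosomes until I have counted.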